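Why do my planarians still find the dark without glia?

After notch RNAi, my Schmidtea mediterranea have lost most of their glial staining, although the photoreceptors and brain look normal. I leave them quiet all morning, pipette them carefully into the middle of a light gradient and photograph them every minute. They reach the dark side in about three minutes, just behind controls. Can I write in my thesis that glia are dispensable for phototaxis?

Not yet. Glia-depleted worms that manage when rested can slow down or fail after lengthy stimulation. Assay both groups, give them 20 minutes on an orbital shaker (50 to 100 rpm) under direct LED light (25 to 30 centimeters away), and assay again straight away. Make sure the water stays cool and controls still perform. Counting every worm, test whether knockdowns deteriorate more than controls. The approach rests on limited evidence, so repeat it with a fresh batch. Notch also acts in other tissues, so a deficit would not prove that glia are responsible.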